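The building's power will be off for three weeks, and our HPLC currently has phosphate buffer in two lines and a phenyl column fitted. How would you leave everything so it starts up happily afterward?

I'd wash out all the phosphate, store the column capped in acetonitrile and water, and leave the instrument in 20 to 30% methanol or isopropanol. That prevents both salt crystals and microbial growth.

Put both buffer lines in fresh water and purge each for five minutes with the purge valve open. Then wash the column with 10% acetonitrile in water for 20 column volumes, about 30 minutes at 1 mL/min for a 150 × 4.6 mm column. Going straight to strong organic can precipitate phosphate. Follow with the same volume of about 70% acetonitrile, or the maker's recommended storage solvent, then remove, plug and label the column.

Fit a union and flush every line, the injector and the detector with water, then your alcohol mixture, for about 15 minutes each. Include the needle and seal washes, and cycle the injection valve. Leave the inlets submerged in capped bottles, discard the buffer and empty the waste. Back up the data, move refrigerated standards somewhere with power, then shut down and unplug against surges.

Afterward, prime with fresh water and check for leaks and steady flow. Fill the system with 10% acetonitrile, refit the column and rinse it, starting at low flow, before introducing freshly made buffer. Run a standard before shutdown and note the pressure, so you have a direct comparison when you return.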